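Read hastily, three adjacent markers showing only one parent's DNA prove that a hybrid yeast has lost the other version. Yet such short runs can be false, probably because occasional genotyping errors have thousands of markers to act on.

Likewise, rare G-to-U changes in viral RNA from an artificial bloodmeal look like genetic diversity. An excess of them probably reflects oxidation in blood, but they pass quality filters and get counted anyway. Both analyses promote routine discrepancies to biological events.

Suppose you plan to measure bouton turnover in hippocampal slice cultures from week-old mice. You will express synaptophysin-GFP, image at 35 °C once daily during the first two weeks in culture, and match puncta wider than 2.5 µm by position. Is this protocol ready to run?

This plan also trusts every discrepancy, so anything that disrupts matching adds events. A relocated punctum, like a miscalled base, would register as novelty, making stable cultures seem to replace their boutons.

In developing cortex, even large puncta move, split and merge within minutes, so daily matching inflates turnover, probably most early on. A minimum run length helps in yeast, but a minimum diameter won't exclude movers. Suspect the same in slices, and revise first:

1. Use daily stacks for net density change in a fixed volume.
2. At early and late ages, acquire stacks every 30 seconds for up to 30 minutes.
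3. Measure travel, splitting and merging in those movies.
4. Track individuals only within movies, unless movement beyond your matching radius proves negligible.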